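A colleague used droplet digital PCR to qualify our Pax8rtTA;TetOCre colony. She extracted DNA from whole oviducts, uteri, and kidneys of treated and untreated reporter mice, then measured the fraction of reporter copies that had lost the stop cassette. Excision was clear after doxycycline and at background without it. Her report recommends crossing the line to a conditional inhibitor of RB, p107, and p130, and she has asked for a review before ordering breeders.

An excised cassette stays excised in every daughter cell, so rare events become important wherever the mutation drives division. The tissue panel must therefore cover places the mutation could do damage, whatever instrument reads the samples. Hers covers only sites of Pax8 expression.

The crucial omission is the thymus. This driver recombines in thymic epithelium without doxycycline, even when the oviduct is negative. Blocking all three RB proteins there causes enough growth to obstruct breathing and kill the mouse.

I recommend these additions:

1. Collect thymi from both groups. The untreated samples matter most because they distinguish leak from drug-induced activity. Add ovaries too.
2. Sort EpCAM-positive thymic cells before extracting DNA, since thymocyte DNA would swamp their signal. Report excised copies divided by excised plus intact copies.
3. If excision appears, breed a small pilot with the inhibitor, with and without doxycycline. Watch breathing, and compare thymus weight and histology with Cre-negative littermates through the planned endpoint.

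Full-scale breeding should wait for those results.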